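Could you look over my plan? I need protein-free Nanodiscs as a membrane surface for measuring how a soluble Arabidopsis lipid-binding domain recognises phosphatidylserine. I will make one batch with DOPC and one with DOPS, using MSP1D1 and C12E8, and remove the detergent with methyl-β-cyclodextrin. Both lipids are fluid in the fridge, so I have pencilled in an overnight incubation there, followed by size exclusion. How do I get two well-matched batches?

Assemble both batches briefly at 30 °C, and use the fridge only afterwards. With cyclodextrin, both lipids form fewer and less uniform discs in the cold, despite being fluid. The likely reason is that detergent disappears faster than cold lipid can rearrange, and you should not expect an overnight wait to make up for that.

Start with 100 µl trials in glycerol-free buffer, at about 33 DOPC per MSP1D1, and adjust around that ratio for DOPS. Count all the C12E8, including that in the lipid stocks; its concentration in mM is 18.6 times the percentage (w/v). Prewarm for 5 minutes at 30 °C, add equimolar cyclodextrin in one portion, and mix at once. Avoid an excess, which can strip lipid. Incubate for 10 minutes, or 15 when you scale up to millilitres.

Spin at 100,000 × g for 20 minutes at 4 °C and run the column cold without detergent. Match the batches by peak position, height and width at 280 nm, because scaffold fluorescence shifts with temperature and detergent.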